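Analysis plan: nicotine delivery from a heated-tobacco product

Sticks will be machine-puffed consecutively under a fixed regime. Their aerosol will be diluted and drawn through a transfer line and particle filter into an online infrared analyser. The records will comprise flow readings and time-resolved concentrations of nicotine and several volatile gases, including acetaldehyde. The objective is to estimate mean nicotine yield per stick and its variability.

The primary estimate will use only the opening sticks of runs begun with short, clean lines and an unused filter. None will be discarded as conditioning. Accumulating deposits can retain nicotine, so a later plateau may understate delivery. Stable cigarette readings will not count as validation.

Because evidence on this drift is limited, a pilot of at least ten sticks will locate its onset. We will plot yield and lag, defined as nicotine's peak time minus acetaldehyde's. Retention will end before lag rises by more than one measurement interval or yield drops by more than twice the standard deviation of replicate first sticks. These cutoffs are untested. Stable timing and recovery throughout the pilot would lift the restriction.

Dilution will limit filter loading while keeping nicotine's tail quantifiable, and sample flow will be monitored. Yield will equal total diluted flow multiplied by the full time integral of background-corrected mass concentration, at matching temperature and pressure.

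We will report the cutoff and the mean and spread of run averages. Checks will comprise signal recovery after cleaning, air-only puffs, and pad collection with chromatography.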